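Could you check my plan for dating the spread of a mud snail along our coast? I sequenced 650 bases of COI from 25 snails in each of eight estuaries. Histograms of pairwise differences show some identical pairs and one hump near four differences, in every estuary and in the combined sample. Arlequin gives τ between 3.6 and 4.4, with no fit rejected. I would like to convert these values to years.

A range expansion leaves a peak in pairwise differences, and the position of that peak reflects its age. Trouble arises when there are two nonzero peaks, because the single spatial expansion model can follow the dominant one, ignore the other and still pass. Your snails show one hump in the same place, both within estuaries and combined. The identical pairs reflect recent local ancestry, which the model already allows for. Your plan is sound, and you have no need to simulate successive expansions.

Take each estuary's τ from the spatial expansion fit, together with its bootstrap interval. Convert the estimate and both limits using years = τ × g/(2μL). Here g is generation time in years, μ is the mutation rate per site per generation, and L is 650.

Repeat the conversion over the rates plausible for your snail, since a tenfold lower rate gives a tenfold older date. Report the range across estuaries and rates, show the observed and fitted curves, and state that the estimate comes from one locus.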